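A psychologist would naturally assume that a fresh sad film clip before each block of decisions renews its influence. Reported mood does keep shifting, but the effect on decisions can shrink sharply, and nobody knows why. More generally, a test placed late in a series can underestimate what the same test would do if it came first.

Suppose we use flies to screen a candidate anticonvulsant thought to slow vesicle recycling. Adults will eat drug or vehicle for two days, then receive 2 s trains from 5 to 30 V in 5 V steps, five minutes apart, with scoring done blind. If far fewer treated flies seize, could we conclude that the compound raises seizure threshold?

Here too, the informative trials come late.

| Mood experiment | Fly screen |
|---|---|
| Earlier clips and blocks | Weak opening trains |
| Critical choices in late blocks | Strong final trains |
| Little effect on choices | No seizure |
| Critical choices moved first | Strong train given first |

Subthreshold trains can apparently protect flies against later seizures despite five-minute rests. This varies with genotype and can be pronounced when endocytosis is impaired, so a drug acting on recycling might enhance it too, though that is untested. We could then credit the compound with raising a threshold that it leaves unchanged in unstimulated flies.

The conclusion therefore needs a second schedule. Randomly split both feeding groups between the original ladder and one of 20, 25 and 30 V, starting comfortably above typical responder thresholds. Stop at the first seizure, and compare drug with vehicle for the fraction seizing in each arm. A compound that lowers baseline susceptibility should reduce that fraction in both.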